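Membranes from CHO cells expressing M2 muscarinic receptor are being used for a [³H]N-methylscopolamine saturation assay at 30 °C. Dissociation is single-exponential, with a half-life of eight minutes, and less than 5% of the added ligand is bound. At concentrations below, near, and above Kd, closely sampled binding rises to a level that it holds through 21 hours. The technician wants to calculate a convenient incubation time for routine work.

The usual calculation fails when binding overshoots and then relaxes slowly downward. Digitonin-solubilized M2 receptor from Sf9 cells does this, peaking near 20 minutes and needing about 15 hours, apparently because its sites shift toward lower affinity. A single dissociation exponential would not exclude that behavior. These membranes, however, hold their first plateau through 21 hours across the concentration range, so the ordinary derivation applies.

With free ligand L effectively constant, binding follows

dB/dt = k_on·L·(Bmax − B) − k_off·B.

Starting from empty receptors, integration gives

B(t) = B_eq·[1 − exp(−(k_on·L + k_off)·t)].

The approach is slowest as L tends to zero, where the fractional shortfall becomes exp(−k_off·t). Since k_off equals ln 2 divided by the half-life, five half-lives leave a shortfall of at most 1/32, or about 3%.

The technician should therefore incubate for at least 5 × 8 = 40 minutes. One hour brings the shortfall below 1%. Specific binding can then be fitted to B = Bmax·L/(Kd + L), with no need for an overnight incubation.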